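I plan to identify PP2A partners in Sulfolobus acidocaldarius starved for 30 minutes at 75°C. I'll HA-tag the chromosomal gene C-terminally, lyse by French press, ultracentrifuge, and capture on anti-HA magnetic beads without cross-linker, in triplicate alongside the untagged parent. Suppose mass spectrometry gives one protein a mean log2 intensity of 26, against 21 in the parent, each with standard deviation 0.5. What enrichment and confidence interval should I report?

Work on the log2 scale and convert at the end. The difference is 26 − 21 = 5. With three independent cultures per strain, its standard error is 0.5 × √(1/3 + 1/3) = 0.41. With four degrees of freedom, the 95% t multiplier is 2.78, giving 5 ± 1.13, or 3.87 to 6.13. This takes the parent intensities as measured values, rather than imputed ones.

Could the tag have disturbed PP2A or a neighbouring gene enough to create this difference? HA is only nine residues, and the gene remains under its own promoter. If the tag did hinder PP2A, the likeliest cost would be missed partners. To fake this result, it would have to make a protein that merely sticks to the beads roughly 30 times more abundant, and nothing here suggests such an upset. The parent already accounts for ordinary bead binding under the same starvation and lysis conditions, so I would take the enrichment at face value.

Converting back gives 2^5 = 32, with limits of about 14.6 and 70. The interval is asymmetric because it was calculated on a log scale.

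Report the protein as co-purifying with PP2A-HA, with **32-fold enrichment over the untagged parent (95% CI about 15- to 70-fold; n = 3 per strain)**.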